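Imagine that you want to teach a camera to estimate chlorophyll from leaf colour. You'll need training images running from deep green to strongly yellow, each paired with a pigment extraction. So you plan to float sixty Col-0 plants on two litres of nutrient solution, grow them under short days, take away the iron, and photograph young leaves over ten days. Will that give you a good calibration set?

You risk missing the yellow end of your scale, because crowded Arabidopsis stays greener without iron. More photographs won't supply colours that never develop. Give each plant 100–400 ml, so those sixty plants might go into six two-litre trays. Leave manganese and zinc at full strength too. They cause some of the yellowing, and diluting them together eases it, though we don't know that they explain what crowding does. So spread the plants out, omit only iron, add matching iron-fed trays for the green end, and calibrate across that whole range.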